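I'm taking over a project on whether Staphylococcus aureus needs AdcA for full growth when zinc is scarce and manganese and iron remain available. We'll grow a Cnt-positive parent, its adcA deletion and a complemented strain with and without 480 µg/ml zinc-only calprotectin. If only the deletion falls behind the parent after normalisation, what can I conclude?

This protein lacks a binding site, so it leaves free some metals that the native form would take. Those probably impair zinc uptake through the metallophore, increasing reliance on AdcA. Anyone using the result to describe native calprotectin could overstate the importer's role.

That error needs a mismatch between the metals in the well and those in the question. My question specifies available manganese and iron, which is just what the variant provides. Any interference from them is part of what I'm measuring.

I'll run it as planned. A defect rescued by complementation would show that AdcA supports growth at this dose when zinc is withheld and the other metals remain accessible.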